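**Confirming that a culture is *Verticillium dahliae***

On DNA from pure cultures, the Df/Dr PCR can give the same 490 bp band from *Gibellulopsis nigrescens* as from *V. dahliae*. Accepting plausible morphology plus a band can therefore misname an isolate. Band size alone never proves identity, and a shared host cannot separate two species.

The cause is unknown. The primers may amplify *Gibellulopsis* DNA, or individual extracts may carry traces of *V. dahliae* DNA or amplicon. The problem is known from one laboratory using the published cycling protocol, and may disappear with other reagents or higher stringency. Much thinner evidence extends it to *V. isaacii* and *V. longisporum* A1/D1.

Whatever your conditions, use this procedure for identifications that matter:

1. Include known *G. nigrescens* DNA as a control when screening with Df/Dr.
2. Amplify ITS with ITS1/ITS4 in 20 µL containing 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49. Sanger-sequence the product.
3. Align with trusted references, trim to equal length and build a tree rooted on *G. nigrescens* NR_149327. This separates the genera and catches errors that morphology and PCR miss, at the cost of sequencing and occasional unusable reads. Do not simply copy the top BLAST hit, which can label *V. dahliae* as *V. longisporum*.

A workable test for *V. longisporum* A1/D1 is the multiplex of A1f/A1r, D1f/AlfD1r and Df/Dr, but it does not exclude *Gibellulopsis*.

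To validate your screen, test fresh DNA from two or three authenticated *G. nigrescens* isolates at your highest routine template amount and tenfold diluted, alongside *V. dahliae*, extraction blanks and no-template controls. Sequence unexpected bands. A *V. dahliae* sequence suggests contamination, so decontaminate, repurify and re-extract. A *Gibellulopsis* sequence shows cross-priming, so try higher stringency first.

A Df/Dr band with clean blanks is enough to check a new DNA preparation from a pure, sequence-verified strain. For unknown isolates, confirm every positive by ITS for as long as any of your *G. nigrescens* isolates amplifies. If only *V. dahliae* amplifies, keep the screen, and sequence isolates that are atypical or whose names will be published, deposited or acted on.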